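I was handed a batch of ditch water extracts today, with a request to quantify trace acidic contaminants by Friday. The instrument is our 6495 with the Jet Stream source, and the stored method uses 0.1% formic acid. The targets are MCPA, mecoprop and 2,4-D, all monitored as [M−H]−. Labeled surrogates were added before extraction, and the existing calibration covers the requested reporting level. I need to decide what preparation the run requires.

My first thought is whether the additive deserves attention. It would if I were measuring sartans as [M+H]+, since on this source most of them can give around ten times more signal with 1 mM ammonium fluoride than with formic acid. Even a few sartans could decide the eluent for a mixed panel.

But all three targets are phenoxy acid herbicides in negative mode. For that class I would expect the additives to differ by a few tens of percent, and my calibration already reaches the reporting level. Changing would mean reestablishing retention times for little benefit. I will use the stored formic acid method.

I will run blanks and fresh calibrants, then make sure that each weaker transition has a signal-to-noise ratio of at least 10 at the reporting level. Ditch water can suppress ionization, so I will also spike an extract and calculate 100 × (spiked area − unspiked area) / solvent standard area, looking for 80–120%. Then I can queue the batch and quantify against the surrogates as usual.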